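A method that cannot see the seams in a group will describe one outsized individual. I have been reading about Candida yeast that lack an enzyme for cutting daughter cells free. In rich broth they stay in clumps, and a cytometer credits each clump's entire fluorescence to one cell.

Then there is environmental DNA cloning. Two separate pieces can be captured in one circle, and short-read assembly conceals the evidence by merging the repeated carrier sequence between them. They look like parts of one longer piece until long reads expose the junctions.

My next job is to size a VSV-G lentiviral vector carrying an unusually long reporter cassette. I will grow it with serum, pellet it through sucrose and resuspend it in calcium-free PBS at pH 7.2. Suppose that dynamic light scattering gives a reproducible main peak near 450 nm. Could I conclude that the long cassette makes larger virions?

I would be equating one detected object with one biological unit, and any attachment between units would push the size upwards, however often I repeated the reading. My peak could be the equivalent of the yeast clumps, with the cassette blamed for bulk that belongs to neighbouring virions.

So I couldn't. These vectors self-aggregate near 400-500 nm when purification leaves little serum per virion, probably through envelope glycans. I have no long read to reveal the joins, but I can undo them. I'll titrate serum up to 10% at several vector dilutions, below pH 7.4, beside a mock harvest. If the large peak recedes and the treated sample keeps its signal through a 0.2 µm filter, I'll assign that peak to clusters.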